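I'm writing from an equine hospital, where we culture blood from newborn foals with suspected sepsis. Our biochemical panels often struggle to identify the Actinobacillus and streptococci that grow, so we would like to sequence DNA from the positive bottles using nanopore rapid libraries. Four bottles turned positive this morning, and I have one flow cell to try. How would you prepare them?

Leave the horse cells in and subtract their reads bioinformatically. Growth usually makes bottle DNA mainly bacterial, so host depletion offers little, around 1.6-fold in human cultures, and the resulting impurities could finish your only flow cell.

Extract 1–1.5 mL of broth directly with QIAamp BiOstic Bacteremia, which clears inhibitors. Wherever A260/230 reads less than 2.2, do a 1.8× AMPure XP cleanup, remeasure, and omit samples that remain low. Use 200 ng per barcode.

I'm extrapolating to foals, so confirm from this run that horse bases are the minority.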